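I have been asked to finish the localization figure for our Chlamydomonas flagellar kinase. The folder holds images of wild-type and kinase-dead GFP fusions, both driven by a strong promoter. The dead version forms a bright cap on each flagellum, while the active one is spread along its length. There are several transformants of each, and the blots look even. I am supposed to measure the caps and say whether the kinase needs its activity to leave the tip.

First I need to know whether the caps depend on GFP. Weak self-association could trap a locally crowded mutant, while the active kinase might never get that crowded. Even blots say nothing about tip concentration, and all my transformants share the tag. I will rebuild both versions with an unrelated monomeric tag, keeping promoter, linker and position, and compare all four at similar expression. If the caps persist, I can investigate transport. If they vanish, I will report a likely artifact and check with an epitope tag. I cannot guess the outcome, since evidence on how often this happens is thin.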